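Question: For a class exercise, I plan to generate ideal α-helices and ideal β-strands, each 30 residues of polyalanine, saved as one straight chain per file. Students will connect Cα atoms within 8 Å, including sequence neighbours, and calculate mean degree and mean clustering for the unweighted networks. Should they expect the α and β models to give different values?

Best answer: This resembles a comparison in which a wide radius hides the difference. Whole all-α and all-β proteins overlap at 8 Å, probably because both gain abundant triangles, although they separate near 5.5 Å.

For β residues to catch up in contacts, however, they need other stretches of chain nearby. Your files each hold one straight chain, with no partner strands or packed core to supply them.

In an ideal helix, 8 Å reaches four residues in each direction. In an extended strand it reaches only two. Interior degrees are therefore eight and four, and the ends bring the means down to about 7.3 and 3.8. Clustering will also be higher for the helix. Run the exercise at 8 Å as planned, and expect two clearly different results.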